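A brain imager would naturally assume that a result which replicates in new listeners is secure. Say it identifies the layer of an artificial network that best matches an auditory region. Change from a metric that reweights the layer's features to one that doesn't, and a different layer can win, just as reproducibly.

A chemist feels equally safe when simulations of a cyclic peptide keep returning one shape. But leaving that shape may require two backbone angles to flip at once, and none of the runs may be hot enough. Both researchers have checked stability while holding still the very thing that could change their answer.

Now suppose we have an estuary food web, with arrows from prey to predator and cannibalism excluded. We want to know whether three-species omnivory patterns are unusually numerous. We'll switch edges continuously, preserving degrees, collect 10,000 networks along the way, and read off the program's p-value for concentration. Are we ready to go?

What have we held still? We have one path through the possible webs, which could get trapped like the peptide. That would tend to narrow the random spread, and we'd announce an ecological rule on exaggerated significance. We also have one metric, like the imager. Concentration divides our count by all connected triples, and switching changes that total too. Omnivory might take a larger share without being more numerous.

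I can't tell you that this web will misbehave, but in some directed networks even runs of 10,000 disagree enormously. So amend the plan. Declare count as the primary statistic, since that is our question, and compute concentration beside it. Launch at least four chains with different seeds. Overlay their histograms and compare means, standard deviations and verdicts. If they differ, increase the switches before and between samples, and if they still differ, report the significance as unresolved.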